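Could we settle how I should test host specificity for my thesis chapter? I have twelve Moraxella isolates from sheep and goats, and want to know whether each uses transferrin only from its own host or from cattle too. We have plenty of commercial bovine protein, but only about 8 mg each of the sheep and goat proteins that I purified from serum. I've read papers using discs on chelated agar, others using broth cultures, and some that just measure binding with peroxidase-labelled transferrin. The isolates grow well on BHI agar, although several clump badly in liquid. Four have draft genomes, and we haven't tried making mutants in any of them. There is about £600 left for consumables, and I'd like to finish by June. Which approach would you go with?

I'd use discs on chelated BHI agar. That tests whether the isolates actually use the iron, spares your protein and is little affected by clumping. Broth readings would be unreliable, and you can compare host range without mutants, though receptor dependence will remain unverified.

Optimise with bovine protein and ferric controls first. Try Desferal at 25 to 100 µM, and switch to EDDHA if any isolate grows regardless. Favour the high end, starting around 75 µM (50 µg/ml), provided own-host transferrin still gives strong growth. At levels that only just stop the background, transferrin can feed cells without a receptor, which could falsely suggest they use cattle protein. That starting level suits M. catarrhalis, so check yours with human transferrin, which should give no growth. Iron-load and desalt all the transferrins identically, so preparation differences don't masquerade as specificity.

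Spread log-phase cells, vortexed with glass beads to break up clumps. Give each plate sheep, goat, bovine and human discs at 50 µg each, plus buffer and an iron source you've shown works. Read at 24 and 48 hours. Twelve isolates in triplicate need just 1.8 mg of each protein, leaving enough to double the dose if halos are faint. Freeze it in single-use aliquots, and borrow a Moraxella bovis strain if you can, to prove the bovine preparation works.

This should take about six weeks and fit your budget. Meanwhile, check the four genomes for tbpA and tbpB. Add peroxidase dot blots only if time remains or some isolates give unclear growth, since they need little protein but show binding alone.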